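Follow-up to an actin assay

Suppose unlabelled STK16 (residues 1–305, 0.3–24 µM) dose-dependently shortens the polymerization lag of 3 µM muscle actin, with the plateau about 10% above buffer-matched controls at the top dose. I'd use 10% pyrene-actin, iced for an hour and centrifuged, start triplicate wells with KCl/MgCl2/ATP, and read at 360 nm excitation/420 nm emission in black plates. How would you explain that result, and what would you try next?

The simplest explanation is that STK16 promotes an early step in actin assembly, probably by forming or stabilising nuclei. The lag is the informative result, while the slightly higher plateau says little about mechanism.

The lag mainly reflects how slowly actin generates growing filament ends. Your cold incubation and spin reduce pre-existing seeds, and the matched buffers account for salt or glycerol added with the protein. A dose-dependent shortening therefore points to the kinase preparation, although faster elongation or severing of new filaments could also contribute.

With up to an eightfold excess of kinase, could its own signal be responsible? Tryptophan and tyrosine absorb essentially nothing at 360 nm, and little scatter from soluble protein should reach a detector at 420 nm. Any steady background would also lift the whole trace, including the first reading, without moving the time at which it starts to rise. It would not explain the shorter lag.

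I wouldn't read the plateau as 10% more polymer. With a critical concentration of roughly 0.1–0.2 µM, about 95% of your actin already polymerizes, leaving little to recruit. A small offset or a change in pyrene brightness on decorated filaments could cover the difference. Subtract each well's starting signal and compare half-times on normalised curves.

Next, I would run a seeded assay with preformed filaments and roughly 0.5–1 µM monomer, where spontaneous nucleation is slow. Little effect there would favour nucleation over elongation or severing. TIRF microscopy would then show directly whether filaments are more numerous, grow faster or break. High-speed co-sedimentation would test filament binding and measure polymer mass independently. Finally, because ATP is present, compare a kinase-dead mutant with wild type to learn whether the effect requires phosphorylation or only binding.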